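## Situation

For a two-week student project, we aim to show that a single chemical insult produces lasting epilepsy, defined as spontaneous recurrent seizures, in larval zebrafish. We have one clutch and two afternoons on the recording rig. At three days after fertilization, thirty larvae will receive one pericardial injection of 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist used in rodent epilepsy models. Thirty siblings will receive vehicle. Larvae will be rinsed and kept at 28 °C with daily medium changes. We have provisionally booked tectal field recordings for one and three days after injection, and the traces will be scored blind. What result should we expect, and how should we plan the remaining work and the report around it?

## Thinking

The recorded quantity will be discharges per larva. For that count to mean epilepsy, kainate must reach the brain, alter it, and then stop acting while the discharges continue. Each step could fail separately.

Delivery seems secure, since injection bypasses the skin and the blood-brain barrier is immature at three days. Needle injury and electrode damage could produce abnormal traces, but vehicle siblings and blind scoring cover both. Three days might seem too short for lasting change by rodent standards, although a rapidly developing brain need not follow that timetable.

The last step is less secure. In rodents, seizures weeks later count as spontaneous because the drug has long since gone. Here, 5 mg/kg corresponds to roughly 25 micromolar averaged through the body, enough to excite neurons. Kainate is charged and unlikely to be readily metabolized, while the larva has an early kidney and undeveloped gills. The poor skin permeability that makes injection useful could therefore keep the dose inside. Rinsing and medium changes remove only what has already escaped, so discharges could persist for days without any self-sustaining epilepsy.

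Could the time course separate these explanations? A quiet first day followed by an active third would resemble a latent period, but could also reflect recovery from depolarization block, or receptor maturation with the drug still present. A glutamate antagonist would not settle it either, because it could suppress true epileptic seizures too.

The likeliest result is thus recurrent epileptiform discharges in treated larvae at three days, with few in controls and a less predictable first day. Confidence in that is moderate. Drug retention is a serious risk, though unmeasured.

Both bookings should stand. Rinsed larvae should be frozen in pools after each session, with a few frozen just after injection, for kainate measurement by mass spectrometry if a facility can help. The report should be planned around persistent seizure-like activity after a single injection, stating that spontaneous seizures, and hence epilepsy, remain unproven until internal kainate is shown to have fallen below active levels.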